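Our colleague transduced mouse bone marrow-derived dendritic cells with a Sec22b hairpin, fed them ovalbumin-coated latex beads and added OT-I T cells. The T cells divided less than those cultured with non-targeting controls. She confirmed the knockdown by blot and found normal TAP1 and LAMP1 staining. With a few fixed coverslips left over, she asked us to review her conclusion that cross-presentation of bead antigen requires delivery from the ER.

Her controls miss storage endosomes, marked by insulin-regulated aminopeptidase (IRAP) and syntaxin 6. Sec22b shRNA can nearly erase these while sparing TAP1 and LAMP1, and losing IRAP alone speeds phagosome maturation and weakens cross-presentation. She should co-stain the spare coverslips for Sec22b and both markers, image both groups at identical, unsaturated settings, and plot each marker's mean intensity against Sec22b per cell. If both fall with Sec22b, her conclusion may overstate ER delivery. Evidence for this loss comes from one hairpin, so she should test whether shRNA-resistant Sec22b restores endosomes and presentation.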